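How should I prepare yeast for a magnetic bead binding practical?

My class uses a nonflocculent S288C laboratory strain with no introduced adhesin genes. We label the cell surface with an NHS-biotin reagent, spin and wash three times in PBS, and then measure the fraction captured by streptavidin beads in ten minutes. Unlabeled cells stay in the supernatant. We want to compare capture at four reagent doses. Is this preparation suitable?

Spinning and washing is the standard preparation, and its weakness is that it can raise binding when cells attach through force-activated adhesins. With a protein such as Als5p, one pelleting and gentle resuspension can increase initial adhesion by more than half. Anyone seeking the culture's baseline in that system should grow cells in buffered medium and assay them without centrifugation.

Your cells, however, attach through chemically coupled biotin, and the strain has no introduced adhesin. Capture by streptavidin does not depend on force clustering adhesins into patches, so keep your washes. You need them, because leftover free biotin would occupy the beads and lower capture, especially at the higher doses.

Quench the labeling reaction, wash three times as planned, and resuspend thoroughly. Bring all samples to the same density, and hold bead amount, mixing speed and incubation time constant. Calculate the captured fraction as one minus the ratio of unbound cells to input cells. Run each dose in triplicate alongside unlabeled cells, then plot capture against dose. You do not need an uncentrifuged comparison.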